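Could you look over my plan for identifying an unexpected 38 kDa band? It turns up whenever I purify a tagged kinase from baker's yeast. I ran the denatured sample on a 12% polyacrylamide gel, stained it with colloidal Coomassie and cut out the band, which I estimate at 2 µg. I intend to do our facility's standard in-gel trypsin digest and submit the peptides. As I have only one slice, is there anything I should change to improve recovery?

Your plan is the right one. Recovery needs a special precaution when protein in agarose is heated in iodide and captured on silica. There it can stay stuck on the column unless about 1% β-mercaptoethanol or DTT is added before melting.

Your band is in polyacrylamide, which will not dissolve that way, and your digest involves neither hot iodide nor a silica binding step. That source of loss is absent, so follow the facility's procedure.

1. Dice the band with a clean blade, and take a blank piece of gel as a contamination control.
2. Destain in ammonium bicarbonate with acetonitrile.
3. Reduce with DTT and alkylate with iodoacetamide at the usual concentrations. This is routine preparation of cysteines for digestion and identification.
4. Wash and dehydrate the pieces, swell them in trypsin solution, and incubate overnight at 37 °C.
5. Extract the peptides with acidified acetonitrile, dry them and submit them.

Wear gloves to keep keratin out. A clear band of that amount is normally ample for identification.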